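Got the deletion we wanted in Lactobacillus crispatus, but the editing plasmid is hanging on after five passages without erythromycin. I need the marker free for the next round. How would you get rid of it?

I'd combine warmer passages with a proper single-colony screen. Five passages is not many for a stable plasmid, and a culture will keep growing in erythromycin even when plenty of its cells are cured.

Plate your current culture on plain MRS now and patch 100 to 200 colonies onto plates with and without your usual erythromycin concentration. Meanwhile, passage it at 1:1,000 daily, which gives about ten generations each time, at both 37 °C and 42 °C, or the highest temperature at which it grows reasonably. Screen again after five and ten transfers. If the replicon is temperature sensitive, use its nonpermissive temperature.

If everything stays resistant, I'd try these in order:

- Novobiocin often helps cure lactobacilli. Run a twofold series from about 0.1 to 10 micrograms per mL, passage two or three times at the highest concentration that allows growth, and screen again.
- A mock electroporation without DNA sometimes dislodges a plasmid and is easy to run alongside. Recover and plate without antibiotic.
- An incompatible plasmid with another marker, such as chloramphenicol resistance, can displace it. Building your next editing construct this way may save the curing step altogether, and adding a guide against the erythromycin gene gives active counterselection if you are using CRISPR.

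Before spending weeks on this, check that the plasmid has not integrated through a homology arm. Run PCR with one primer in the backbone and one in the chromosome beyond the arm, on each side. A single crossover can give a convincing deletion band if your original primers sat within the arms, as can the free repair template. If it has integrated, screen for a second crossover or switch to another edited clone.

Confirm sensitive colonies by PCR for the marker and replicon, and recheck the deletion with primers outside both arms. Freeze two or three independent cured clones, since heat and novobiocin can select for unrelated mutations.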